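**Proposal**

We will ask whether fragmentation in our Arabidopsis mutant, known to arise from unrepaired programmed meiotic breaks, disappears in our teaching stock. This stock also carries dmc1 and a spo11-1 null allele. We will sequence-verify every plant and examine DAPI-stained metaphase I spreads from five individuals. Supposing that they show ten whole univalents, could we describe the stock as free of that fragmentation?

**Review**

Misidentified plants are the obvious worry, but sequencing each one disposes of it.

The plan does trust an early appearance, which overstates success when failure can emerge later, as when malaria cysts in a hot mosquito's gut never yield parasites in its salivary glands. Likewise, univalents can hide unrepaired breaks until anaphase II, probably through cohesion.

That requires breaks, however, and without SPO11-1 the programmed ones are not made. Second-division scoring and seed comparisons with dmc1 are needed for claims of restored repair, but here there is nothing to repair. Proceed at metaphase I, and describe the fragmentation as prevented by the absence of breaks.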